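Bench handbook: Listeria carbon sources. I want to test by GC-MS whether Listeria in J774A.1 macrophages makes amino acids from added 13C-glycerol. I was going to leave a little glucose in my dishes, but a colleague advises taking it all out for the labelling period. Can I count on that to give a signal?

Yes, this procedure labels the bacteria clearly. With even 2.5 mM glucose left in, neither their amino acids nor the host's acquire label.

1. Culture the macrophages with glucose for three days, so that they start healthy.
2. Just before infection, substitute glucose-free RPMI containing 20 mM [U-13C3]glycerol, so that incorporation becomes visible.
3. Monitor viability, because survival over this period isn't guaranteed.
4. Harvest at six hours and separate bacterial from host protein, to see whose label it is.
5. Record the finding as glycerol use in glucose-deprived cells, since that is what you tested.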